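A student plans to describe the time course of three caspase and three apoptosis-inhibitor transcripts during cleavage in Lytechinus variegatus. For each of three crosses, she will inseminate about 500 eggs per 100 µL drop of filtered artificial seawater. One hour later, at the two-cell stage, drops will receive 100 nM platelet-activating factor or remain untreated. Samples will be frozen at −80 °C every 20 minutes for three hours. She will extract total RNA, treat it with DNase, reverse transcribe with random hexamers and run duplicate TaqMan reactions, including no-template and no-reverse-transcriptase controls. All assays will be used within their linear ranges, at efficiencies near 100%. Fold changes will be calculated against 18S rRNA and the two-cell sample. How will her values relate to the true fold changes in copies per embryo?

If her fold changes came out wrong despite clean controls, I would look first at the reference, since neither blanks nor good efficiencies show that 18S is constant per embryo. A twofold error would require a twofold change in 18S. But a sea urchin egg carries a huge, stable store of maternal ribosomes, and cleavage divides that cytoplasm without growth. New rRNA synthesis is negligible against this store over three hours, and platelet-activating factor is unlikely to alter it short of destroying the embryos.

Working back another step, I reach reverse transcription. Maternal messages gain and lose poly(A) after fertilization, which could mimic changes in abundance if she captured or primed them by their tails. She is using total RNA and random hexamers, however, so tail length should have very little effect on cDNA yield.

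Finally, I wonder about the drops, where unfertilized eggs could dilute a change occurring in the embryos. They would have to be a substantial fraction to matter, and that would be obvious when she checks for the two-cell stage. Differences in egg number or RNA recovery affect target and 18S together and cancel.

I expect her values to approximate the true fold changes in copies per embryo relative to the two-cell stage, in both treated and untreated drops, within ordinary qPCR error. She needs no correction for increasing cell number, and a value near one will mean that the transcript's abundance has changed little.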